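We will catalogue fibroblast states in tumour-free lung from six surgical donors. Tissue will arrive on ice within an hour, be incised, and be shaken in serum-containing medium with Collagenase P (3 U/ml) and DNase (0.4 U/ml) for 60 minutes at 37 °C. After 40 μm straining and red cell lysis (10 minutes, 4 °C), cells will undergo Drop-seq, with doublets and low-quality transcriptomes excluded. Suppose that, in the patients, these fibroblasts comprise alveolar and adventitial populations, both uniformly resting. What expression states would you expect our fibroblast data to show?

Collagenase releases fibroblasts by dismantling the matrix to which they are attached. At 37 °C the cells remain transcriptionally active while experiencing cutting, shaking, loss of adhesion and serum, a potent fibroblast stimulus. Immediate early transcripts rise within roughly 15–30 minutes, and Drop-seq records whatever RNA is present at capture.

An hour is therefore ample for the preparation to alter the result. Transport on ice protects only the preceding period, and ten cold minutes afterwards will not remove the new transcripts. Quality filters will also miss these cells, which are viable and rich in RNA. Because cells are freed at different times and respond unequally, the effect will vary among them.

I would expect alveolar and adventitial populations to remain distinguishable, but neither to look uniformly resting. Each will probably contain a gradient or subcluster high in FOS, JUN, EGR1, ATF3 and heat shock genes, often with IL6 and CXCL2. Strong responders from both populations may even cluster together as an apparent activated or inflammatory state. It could recur in all six donors, since all undergo the same digestion.

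Such states should not be catalogued as present in the lung. Digest part of a specimen with a transcription inhibitor, or compare nuclei from snap-frozen tissue, and check candidate markers in promptly fixed sections. The two identities should persist while most of the apparent activation disappears.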